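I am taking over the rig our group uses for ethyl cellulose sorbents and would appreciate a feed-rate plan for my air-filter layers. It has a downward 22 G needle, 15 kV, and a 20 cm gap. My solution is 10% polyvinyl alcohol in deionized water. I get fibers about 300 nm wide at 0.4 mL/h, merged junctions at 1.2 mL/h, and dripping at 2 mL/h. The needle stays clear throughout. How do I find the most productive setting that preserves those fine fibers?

Use an ordinary low-flow screen, and treat wet deposition as your upper limit.

That rule can mislead your colleagues when they spin ethyl cellulose from aqueous ethanol. Their tip dries at slow feeds and behaves worse near 10 mL/h, yet at 100–150 mL/h the cone can recede into the needle and give uniform, bead-free, porous microfibers. The likely explanation is that fast flow prevents clogging while escaping ethanol precipitates the polymer.

Your polymer is dissolved in water alone. There is no ethanol to lose, and your tip is not clogging. Extra flow simply adds water that must evaporate before landing, so proceed as follows.

1. Ground the collector, keep the voltage and gap fixed, and record temperature and humidity. Hold both as constant as you can, since they affect drying.
2. Run 0.4, 0.6, 0.8, 1.0, and 1.2 mL/h. Let the jet settle at each setting, and note any swelling droplet or dripping. Stop increasing once the deposit is clearly wet.
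3. Collect on preweighed foil for thirty minutes per setting, so there is enough to weigh. Turn off and discharge the supply before removing the foil, then vacuum-dry it and weigh again.
4. Calculate yield as dry fiber mass divided by the product of feed rate, collection time, and polymer mass per milliliter of solution. Dried drips also add mass, so weight alone cannot identify the best setting.
5. Image several areas of each sample by electron microscopy. Measure diameters, and reject settings that produce beads, merged junctions, or patches of film.
6. Repeat the fastest acceptable setting on another day, for the full time needed to make a filter layer. If it turns wet, drop back one step.

Your working rate should lie below 1.2 mL/h. If that is too slow, add needles or spinning time.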